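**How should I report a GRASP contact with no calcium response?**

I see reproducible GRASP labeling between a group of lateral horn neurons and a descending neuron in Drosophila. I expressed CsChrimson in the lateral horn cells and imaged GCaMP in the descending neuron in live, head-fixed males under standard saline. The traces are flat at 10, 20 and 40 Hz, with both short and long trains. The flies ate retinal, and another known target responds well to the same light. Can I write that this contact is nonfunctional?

**Best answer**

Not yet. First repeat the experiment with inhibition blocked. Inhibition in an intact brain can suppress a cell's entire detectable response, whichever pulse pattern you choose. Your second target shows that stimulation works, but says nothing about inhibition acting on this pathway.

1. Image the dendrites where the GRASP signal lies. Analyze axons separately, since they may remain inconclusive even when dendrites respond.
2. Record in carbogenated saline, giving four 5 s trains of 10 ms red pulses at 40 Hz, 20 s apart.
3. **Bathe the brain for 15 minutes in 150 µM picrotoxin plus 50 µM CGP54626, then repeat the stimulation with the drugs present.** Picrotoxin blocks GABA-A receptors and glutamate-gated chloride channels, and CGP54626 blocks GABA-B receptors. This test is unsuitable if your connection itself uses those receptors.
4. Also try 300 µM picrotoxin with 50 µM CGP54626, which may enlarge the response. Save tetrodotoxin and excitatory antagonists until there is a response to challenge.
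5. Give identical drugs and light to flies lacking retinal or the CsChrimson driver and, if available, flies lacking the contact. Disinhibited neurons become spontaneously active even without a connection, so accept only stimulus-locked responses.
6. Calculate ΔF/F = (F − F0)/F0, where F0 is the mean from 10 s to 0.2 s before onset. Integrate from onset to 1 s after offset, relative to the last prestimulus second.
7. Average trials within each fly, aim for 10-20 flies per group, and use Mann-Whitney tests with Holm correction. Do not pool sexes or mating states.

A response that emerges under the drugs and is absent in controls supports a functional pathway suppressed under your recording conditions. It does not prove a direct synapse, locate the inhibition or show gating by internal state. Report the saline result beside it, and treat continued silence as inconclusive. These doses come from a single connection, so check both in your own cells.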